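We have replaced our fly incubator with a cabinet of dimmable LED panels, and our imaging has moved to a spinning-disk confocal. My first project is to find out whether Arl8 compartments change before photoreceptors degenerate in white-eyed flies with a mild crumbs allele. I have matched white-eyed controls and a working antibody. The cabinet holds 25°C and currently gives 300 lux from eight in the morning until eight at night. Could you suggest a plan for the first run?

Turn the panels up first. This defect needs light, probably because rhodopsin turnover loads the lysosomes, so 300 lux could leave the genotypes looking alike on any microscope.

Set 2,100–2,500 lux, measured where the vials stand, and keep your twelve-hour nights completely dark. Expose adults for five days on food containing carotenoids. This mutant's retina stays intact for ten days on that cycle. Avoid continuous light, which makes controls form clusters too.

These settings come from one laboratory and one allele, and the lowest useful intensity is unknown, so calibrate your LEDs with controls. Arl8 should form rows near the rhabdomere bases. Missing rows with few clusters suggest too little light, while frequent large clusters suggest overexposure or a nighttime leak.

Dissect both genotypes at about two in the afternoon, confirm intact rhabdomeres with phalloidin, and compare spot size and intensity, counting flies as replicates.

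Pilot brightness and duration afresh for any other mutant sharing the cabinet. Some degenerate within ten days at 1,200–2,000 lux despite dark nights.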